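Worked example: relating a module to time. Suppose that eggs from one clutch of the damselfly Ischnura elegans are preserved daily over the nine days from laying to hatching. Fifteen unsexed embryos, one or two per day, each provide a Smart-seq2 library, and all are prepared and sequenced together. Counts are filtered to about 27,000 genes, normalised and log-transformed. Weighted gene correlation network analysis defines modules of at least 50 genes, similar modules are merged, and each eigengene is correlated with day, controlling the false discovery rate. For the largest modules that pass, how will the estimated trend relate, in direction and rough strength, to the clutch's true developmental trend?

Let's draw day along the bottom and put up our fifteen points. Between laying and hatching, maternal transcripts disappear and muscle, nerve and cuticle programmes switch on. We therefore expect thousands of genes to move together, often severalfold, and these will form the largest modules.

Could sex mimic that? We would need males and females to fall at opposite ends of the series by chance, and their differences to rival embryogenesis itself. Sex is unrelated to which day we pick an egg, and embryonic sex differences should be comparatively modest. They might add scatter or form a small module, but are unlikely to drive a large one.

Could keeping only significant modules exaggerate the trend? With fifteen points, we need a correlation of roughly 0.5 even before correction, so borderline modules may be flattered. But we built the modules without reference to day, and strong developmental trends would pass with or without lucky noise.

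So we should expect the largest passing modules to show the true direction and roughly the true strength of this clutch's trend, probably a strong rise or fall. Plotting each eigengene against day will show whether that change is steady or more like a switch.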